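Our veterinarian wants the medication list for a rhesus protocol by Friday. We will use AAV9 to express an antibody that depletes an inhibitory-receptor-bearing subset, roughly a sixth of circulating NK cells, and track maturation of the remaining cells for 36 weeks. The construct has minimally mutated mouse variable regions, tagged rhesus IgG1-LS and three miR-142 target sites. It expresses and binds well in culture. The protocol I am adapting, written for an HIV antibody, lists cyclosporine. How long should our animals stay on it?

I would leave cyclosporine out of the first group entirely. It could alter the maturation you want to measure, and your construct may not need it. HIV broadly neutralizing antibodies are unusually far from germline, a trait linked to the anti-drug responses that often clear them. A chimera like yours can stay active for around nine months unaided, so there is no need to graft its frameworks yet either.

Pick a few AAV9-seronegative animals and verify binding to all their receptor allotypes. Administer 3 × 10^12 genome copies/kg, split over six intramuscular sites. At each bleed, measure the expressed antibody, anti-drug antibodies and target cells, including receptor-positive CD8 T cells. Look for tag-positive cells to rule out masking.

Write a contingency into the protocol: immunosuppression or grafting will be considered if anti-drug antibodies mount, serum antibody falls sharply and targets come back. A mild response around weeks six to eight does not meet that test.

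This approach has little replication, and its durability without SIV infection is unconfirmed, so complete the small group before expanding.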